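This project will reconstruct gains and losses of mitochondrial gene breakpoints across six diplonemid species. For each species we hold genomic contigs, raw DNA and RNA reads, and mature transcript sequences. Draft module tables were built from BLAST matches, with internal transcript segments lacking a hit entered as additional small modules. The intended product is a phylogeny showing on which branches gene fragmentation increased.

Module tables will be corrected before any breakpoint is scored. Clustered substitution editing can halt BLAST inside a module, and counting the remainder separately would make heavily edited lineages look more fragmented.

1. At every unmatched segment, we will retrieve the genomic continuation of both adjacent modules, in transcript orientation and somewhat longer than the segment.
2. We will convert G to A and T to C in genome and cDNA, then extend inward from each side without gaps.
3. In the original letters, we will accept only genome-to-cDNA changes of A to G and C to T. Extensions of a few bases will remain uncertain, since each recoded base matches about half the time by chance.
4. Accepted extensions will enlarge existing modules and add no breakpoint. Residual T runs will be recorded as possible appended uridines.
5. DNA reads will exclude variants, and editing-tolerant RNA mapping will seek precursors linking module body, extension and flank.

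Unexplained segments will be searched against all recoded contigs and DNA reads, and scored as missing data until located. Each species will be tested independently, because editing in one relative does not establish it in another. Only then will we reconstruct ancestral states.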